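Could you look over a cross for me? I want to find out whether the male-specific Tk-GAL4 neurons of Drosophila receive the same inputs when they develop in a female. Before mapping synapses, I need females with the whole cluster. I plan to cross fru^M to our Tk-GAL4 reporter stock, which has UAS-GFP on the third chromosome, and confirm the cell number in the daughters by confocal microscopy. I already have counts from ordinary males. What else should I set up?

Change the cross so that the daughters are fru^M/fru^4-40. Yours would be fru^M/+, in which these neurons are incompletely specified, so you would be mapping a partial cluster. Over the fru^4-40 deficiency, the same single copy gives the male number, about five or six per hemibrain. Nobody has established why the second allele matters.

1. Recombine your UAS-GFP insertion with fru^4-40, since both are on chromosome three, and balance the stock.
2. Cross that reporter stock to fru^M and select fru^M/fru^4-40 daughters.
3. Collect +/+, +/fru^4-40 and fru^M/fru^4-40 males to reveal effects of the alleles themselves, plus females without fru^M as negatives.
4. If you need to confine labeling to the brain, use Otd-nls:FLPo. The fru^FLP knock-in is hypomorphic and would change the genotype under study.
5. Identify cells by their projections and FruM staining, and compare counts per hemibrain by ANOVA with Tukey's test. Keep any fru^M/+ females separate.

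Start mapping inputs once the counts and main arbors match those of males.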